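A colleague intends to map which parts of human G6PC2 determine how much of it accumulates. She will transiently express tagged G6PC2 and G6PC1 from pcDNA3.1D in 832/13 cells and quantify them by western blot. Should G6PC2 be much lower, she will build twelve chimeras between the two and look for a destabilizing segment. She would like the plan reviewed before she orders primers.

The chimeras depend on the starting gap belonging to the proteins, and this gap depends on the vector. G6PC2 is much scarcer than G6PC1 from pcDNA3.1D in these cells, yet the two reach similar levels from pJPA5. She could spend months mapping a difference that a backbone change removes.

She should transfer both parents into pJPA5 with their present tags, transfect them side by side, and compare loading-corrected signals from diluted lysates. With little gap expected to remain, she should shelve the chimeras and order primers for those two subclonings.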